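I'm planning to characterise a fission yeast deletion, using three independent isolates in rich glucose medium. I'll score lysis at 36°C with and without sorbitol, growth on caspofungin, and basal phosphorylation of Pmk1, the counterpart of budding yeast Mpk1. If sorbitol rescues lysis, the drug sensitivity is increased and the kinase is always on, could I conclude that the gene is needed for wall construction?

Look at what those experiments have in common: each responds to a cell envelope under strain. When methods rely on the same thing, one complication can deceive them all, and the second and third add little assurance. People staining mouse tissue meet this when two antibodies both miss a repeat protein that is detectable in denatured extracts. The reason is unresolved, but both stains need an accessible target.

In your case, strain could reflect either the wall or the pressure behind it. Budding yeast that can't export glycerol show the equivalent three phenotypes from excess turgor, with a wall that appears fortified. I can't say that fission yeast does the same, but you would risk crediting a regulator of internal pressure with wall construction.

Report constitutive wall stress for now, and make three checks. Measure Zymolyase lysis over time against wild type, adjusting the dose for your species and including samples without enzyme. Measure glycerol in unstressed cells, normalised to culture density. Then block glycerol synthesis genetically, verify the drop, and repeat your assays. A turgor problem should give slower digestion, raised glycerol and suppression. Faster digestion, normal glycerol and no suppression would support your conclusion.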